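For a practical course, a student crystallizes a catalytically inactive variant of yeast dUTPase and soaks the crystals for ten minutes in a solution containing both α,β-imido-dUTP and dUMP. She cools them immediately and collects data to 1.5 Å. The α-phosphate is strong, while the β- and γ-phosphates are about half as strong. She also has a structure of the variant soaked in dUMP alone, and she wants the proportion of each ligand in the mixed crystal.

Question 1. When can a product soak be the wrong reference for a mixed site?

Answer. It can be wrong when the product was made by reaction inside the crystal. The phosphate may then retain its pose from inversion, even without ordered metal or leaving group, while added product relaxes. The reference should then come from analogue co-crystals aged until hydrolysis ends.

Question 2. Does that concern apply to her crystal?

Answer. It does not. An inactive variant will make no appreciable product from a slowly hydrolysed analogue in ten minutes. Her dUMP entered from solution in both structures, so the dUMP soak represents exactly the state she needs. The outer phosphates are weak because two supplied ligands share the site.

Question 3. How should she obtain the proportions?

Answer. She should place dUMP as it lies in her soaked structure, then refine the analogue at occupancy q and dUMP at 1 − q. The β- and γ-phosphates determine q because only the analogue has them. She can report the result once the B-factors are sensible and the difference map is clean.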